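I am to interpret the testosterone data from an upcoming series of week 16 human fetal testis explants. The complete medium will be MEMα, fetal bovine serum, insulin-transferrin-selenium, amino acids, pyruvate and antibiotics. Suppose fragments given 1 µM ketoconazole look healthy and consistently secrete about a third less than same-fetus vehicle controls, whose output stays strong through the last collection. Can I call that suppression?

I should read it as partial suppression and use the usual comparison with matched vehicle. I would hesitate if every arm contained hCG, which, on slender evidence, can leave ketoconazole without a clear effect in these explants. This medium has no added hCG. Under those conditions the drug lowers testosterone, and a third is about right for the second trimester.

Labs get different results, so my own controls are the check, and here they would show both sustained secretion and a consistent gap. I will report each fetus's percentage reduction and proceed.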